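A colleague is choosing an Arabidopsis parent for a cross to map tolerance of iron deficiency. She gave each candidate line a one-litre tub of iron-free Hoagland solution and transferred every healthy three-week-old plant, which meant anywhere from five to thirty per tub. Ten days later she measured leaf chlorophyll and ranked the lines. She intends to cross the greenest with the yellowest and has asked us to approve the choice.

Repeat the ranking with the same generous volume for every plant before making the cross. Her plants had between about 33 and 200 ml each. Since metal supply per plant is concentration × volume ÷ plant number, their manganese and zinc allowances differed sixfold. Both metals enter through the uptake system that iron starvation switches on, and they seem to deepen chlorosis. A line could therefore look tolerant simply because it germinated well and filled its tub, and months of mapping would be wasted.

She should use replicate 400 ml pots holding one plant each, with normal manganese and zinc, sufficient sulphate and a common renewal schedule. Each line also needs iron-fed controls at that density. She can then rank the lines by chlorophyll per area in newly formed leaves, relative to their own controls.

The crowding effect is not established across accessions, so its size in her material needs a small density pilot. The existing scores cannot be rescued with a correction factor. Choose parents whose difference persists in the repeat.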